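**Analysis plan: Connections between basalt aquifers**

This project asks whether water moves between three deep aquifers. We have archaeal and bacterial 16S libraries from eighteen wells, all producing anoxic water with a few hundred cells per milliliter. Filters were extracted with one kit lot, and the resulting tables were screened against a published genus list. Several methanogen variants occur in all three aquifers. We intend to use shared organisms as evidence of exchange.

We will establish the origin of the shared variants before calculating similarity, because DNA introduced during extraction could make isolated aquifers look connected. Methanogens can occur in blanks, yet they escape contaminant lists compiled mainly from bacterial surveys. Neither our screen nor the anoxic water authenticates them.

The essential step is to sequence field, extraction, and no-template controls with both primer sets, regardless of visible product. If no blanks were retained, we will test remaining reagents from that lot and acknowledge that this leaves sampling unchecked.

We will then compare counts and prevalence of exact variants in the unfiltered tables. Where controls and wells overlap, we will look for rich neighboring or co-sequenced samples that could have leaked into the controls. SourceTracker and independent extractions will provide further checks.

Only variants that recur in samples and are absent from suitable controls will enter the primary connectivity analysis. A second analysis will add the ambiguous variants. If a connection depends on those, we will report it as unresolved. We will set no abundance exemption, since no safe threshold is known.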